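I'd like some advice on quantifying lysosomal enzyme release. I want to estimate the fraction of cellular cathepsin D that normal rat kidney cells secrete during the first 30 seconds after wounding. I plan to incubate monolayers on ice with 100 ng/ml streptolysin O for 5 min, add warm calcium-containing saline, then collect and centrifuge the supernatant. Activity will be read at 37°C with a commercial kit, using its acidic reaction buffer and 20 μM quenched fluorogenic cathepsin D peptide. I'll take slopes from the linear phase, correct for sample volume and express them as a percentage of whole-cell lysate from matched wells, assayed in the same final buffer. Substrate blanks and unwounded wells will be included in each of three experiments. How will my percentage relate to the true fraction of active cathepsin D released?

Because this is a ratio, the kit's absolute calibration cancels. What matters is whether a given amount of cathepsin D produces the same slope in supernatant and lysate. Using the same final acidic buffer and linear rates takes care of most of that.

One possible difference is that the enzyme spends time in neutral saline after release. Cathepsin D is barely active there, but it tolerates brief neutral exposure and works again on acidification, unlike some cysteine cathepsins that inactivate irreversibly. Losses should be small if you chill the samples promptly. Nor should the cytosol in the lysate appreciably suppress the denominator, since cytosolic cystatins inhibit cysteine proteases and cathepsin D is an aspartic protease. Competition from lysate protein should be minor at dilutions that give proportional rates.

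The peptide is also not perfectly specific, as cathepsin E can cleave such substrates. To distort the ratio much, another enzyme would have to supply a substantial share of the activity and be released in a different proportion. Cathepsin D should dominate acidic cleavage in these cells, and cytosolic peptidases escaping through the pores mostly work poorly at this pH. Pepstatin A would confirm that the signal is aspartic, although it does not distinguish D from E.

Finally, damaged cells could contribute enzyme without secreting it. However, toxin pores are far too small to pass lysosomes, extensive lysosomal rupture within 30 seconds is unlikely, and your spin removes detached cells.

Your percentage should therefore be a reasonable estimate of the fraction of active cathepsin D released into the medium, with no large bias expected in either direction. Subtract the unwounded release, and use unwounded matched wells for the total, or add the supernatant activity back if the lysate comes from wounded wells.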